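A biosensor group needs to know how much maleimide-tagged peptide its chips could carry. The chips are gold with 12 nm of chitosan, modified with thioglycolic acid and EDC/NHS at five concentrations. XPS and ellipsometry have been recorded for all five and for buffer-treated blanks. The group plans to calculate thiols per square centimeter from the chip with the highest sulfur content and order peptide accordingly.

Capacity depends on the polymer present and its substitution:

Sites per area ≤ ρ × d × DS / M.

Here ρ is dry density, d is thickness, DS is thiols per sugar unit, and M is mean molar mass per unit. The result is in moles.

Obtaining DS from sulfur assumes that the sulfur belongs to chitosan. However, concentrated thiol seems able to dislodge so thin a film and occupy the gold. Sulfur then climbs while d falls, and the calculated DS loses its meaning. This mechanism has not been observed directly, but the loss is measurable.

So first exclude every chip thinner than the blanks, checking for increased Au 4f, and every chip with 162 eV thiolate. Thickness and gold give the earlier warning. Assign these chips no DS, even with thiolate subtracted.

Among intact chips, select the lowest concentration where total sulfur times the 164 eV fraction plateaus. Dividing that value by chitosan nitrogen approximates DS. Estimate this nitrogen from the blanks, because EDC adducts add their own. Treat the capacity as a rough ceiling, since disulfides also appear at 164 eV and do not react with maleimide.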